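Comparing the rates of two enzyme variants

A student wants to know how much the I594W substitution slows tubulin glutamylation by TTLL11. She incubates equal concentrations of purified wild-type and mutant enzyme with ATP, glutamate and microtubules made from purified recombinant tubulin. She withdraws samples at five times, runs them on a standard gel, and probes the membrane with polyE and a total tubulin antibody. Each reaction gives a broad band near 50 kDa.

The choice of measurement area depends on what the sample contains, since polyE detects glutamate chains regardless of the protein bearing them. When TTLL11 is expressed in HEK293T cells, it also modifies an unknown protein that migrates between α- and β-tubulin. Binding-defective variants such as I594W continue to modify that protein, so lysate blots require the three bands to be resolved and measured separately.

The student's only substrate in this size range is purified tubulin. The cellular protein is absent, and ordinary densitometry of the whole band is appropriate.

1. Run a dilution series of the most strongly modified sample, and choose a load and exposure at which both antibodies respond linearly.
2. Place the wild-type and mutant time courses on the same membrane, together with tubulin incubated without enzyme.
3. Draw an equally sized box around the entire tubulin band in every lane. Subtract local background in each channel.
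4. Divide the polyE intensity by the total tubulin intensity to correct for loading.
5. Subtract the ratio for the no-enzyme sample from every other ratio.
6. Plot the corrected values against time, and fit a line to the early interval over which signal rises steadily.
7. Divide the mutant slope by the wild-type slope. Repeat with independent reactions, and report the mean and its variation.

The result describes the relative rate at which polyE-detectable chains accumulate on tubulin. It does not count the glutamates added, because antibody signal is not a direct measure of chain length. A gel that separates α from β would be useful if the student wanted to know which subunit was modified, but her standard gel answers the question about overall rate.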